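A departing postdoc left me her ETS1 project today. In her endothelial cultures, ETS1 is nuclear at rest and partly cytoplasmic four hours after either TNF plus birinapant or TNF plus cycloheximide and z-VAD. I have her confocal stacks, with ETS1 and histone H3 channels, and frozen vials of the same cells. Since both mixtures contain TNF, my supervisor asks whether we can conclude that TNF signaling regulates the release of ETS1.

A protein that escapes a dying nucleus along with its neighbors can look exactly like one released selectively. The same protein can also do one under the first mixture and the other under the second, so the shared TNF proves little. Her H3 channel cannot settle this, because histones stay bound to DNA even in leaky nuclei.

I need a comparable protein that could escape. ETS2 is a candidate, provided it is detectable and nuclear at rest. If it shares the regulation in question, I will use an unrelated soluble nuclear protein.

I will thaw her cells and stain both proteins by the same method under both mixtures, starting well before rupture. After subtracting background, I will divide integrated cytoplasmic signal by cytoplasmic plus nuclear signal and compare changes with untreated variation. Blots of endogenous fractions will provide a check.

Wherever both move, I will write that release is not specific to ETS1. Wherever ETS1 moves alone, I will test the ingredients singly, followed by inhibitors and knockdowns, before crediting TNF.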